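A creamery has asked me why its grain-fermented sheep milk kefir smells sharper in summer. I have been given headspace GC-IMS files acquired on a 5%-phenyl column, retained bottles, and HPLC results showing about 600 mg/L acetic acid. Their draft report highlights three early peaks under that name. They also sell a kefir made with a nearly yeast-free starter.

I should test those labels against the starter kefir, choosing a bottle assayed at 600 mg/L or higher. If the peaks are missing there, I'll doubt the assignment and rely on HPLC for acid. IMS can overlook even 700 mg/L in kefir, and ethyl acetate with diacetyl can reproduce the three-peak pattern, so position alone won't convince me.

That overlap isn't found in every lab. I'll check ours with separate standards of all three before tentatively changing any names. If diacetyl overlaps the acid, my options are a polar column or a drift tube around 120 °C.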